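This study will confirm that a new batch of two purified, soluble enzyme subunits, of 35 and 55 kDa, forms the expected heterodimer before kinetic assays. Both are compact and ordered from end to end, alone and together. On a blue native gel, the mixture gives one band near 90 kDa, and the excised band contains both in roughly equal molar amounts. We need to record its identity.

Summed masses can mislead when a disordered component slows a complex or self-oligomerizes into the band, or when detergent and lipid shift a membrane protein. Such cases call for purified components and complexes as migration standards. These subunits are fully folded and soluble, so neither cause applies. We will compare 35 + 55 = 90 kDa with the markers, record the band as consistent with the heterodimer, and proceed to kinetics. Apparent masses vary between labs, so the analyst will check the estimate against markers on the same gel.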